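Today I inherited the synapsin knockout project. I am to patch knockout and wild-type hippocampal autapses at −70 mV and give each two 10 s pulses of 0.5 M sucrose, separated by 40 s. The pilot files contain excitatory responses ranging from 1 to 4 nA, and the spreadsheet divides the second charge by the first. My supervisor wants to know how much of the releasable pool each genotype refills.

Sucrose can raise access resistance, so my two responses may be recorded under different clamp conditions. A doubling is plausible, though poorly established, and I need my own numbers.

With perfect refilling, the peak ratio would be about 1/(1 + I × ΔR/V), for first peak I, uncompensated resistance rise ΔR and driving force V. An extra 8 MΩ gives 0.90 at 1 nA but 0.69 at 4 nA. Charge should move less, but a genotype with larger currents could still seem slower to refill.

I will therefore insert a −5 mV step 100 ms ahead of each pulse and divide it by the peak capacitive current. I will also compensate where stable, fix exclusion limits now, and tabulate both resistances by genotype. As a sensitivity check, I will convert current magnitudes to I/(1 − I × R/V), using each pulse's uncompensated R, before removing the plateau and integrating.

My supervisor will get relative recovery at 40 s, with a warning if the genotypes differ in amplitude or resistance change.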